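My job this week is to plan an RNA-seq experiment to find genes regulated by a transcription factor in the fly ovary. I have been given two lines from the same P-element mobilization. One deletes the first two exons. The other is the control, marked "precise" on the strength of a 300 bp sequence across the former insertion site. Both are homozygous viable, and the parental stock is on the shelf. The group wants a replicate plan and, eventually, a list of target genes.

Every fold change will be measured against that control, so I need to know that its copy of the gene is sound. All I actually know about is 300 bp. Excision lines can gain or lose a handful of bases 1 to 2 kb from a perfectly restored site. If this one has a weakened transcription factor, real targets could drop off my list, and replication would not correct the bias. Normal transcript levels would not reassure me either.

Before dissecting anything, I will extract DNA from both homozygous lines, the parental stock and our background strain. I will amplify overlapping pieces across the entire gene and promoter, with a minimum of 2 kb on each flank, and sequence each piece regardless of band size. The parent is the essential comparison, because differences from the assembly may be old polymorphisms. I will reamplify any new variant to confirm it, even in an intron.

Few such lesions have been described, so I cannot estimate the risk. If the control matches its parent, I will plan the libraries. Otherwise, I will validate another excision first.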